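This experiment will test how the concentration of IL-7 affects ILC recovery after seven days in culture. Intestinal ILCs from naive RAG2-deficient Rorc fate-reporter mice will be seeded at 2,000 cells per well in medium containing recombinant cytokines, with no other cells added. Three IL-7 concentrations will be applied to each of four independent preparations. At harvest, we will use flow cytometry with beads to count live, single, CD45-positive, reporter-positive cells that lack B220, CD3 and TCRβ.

Cell identity. The stated gate will define ILCs. An additional CD5 exclusion is needed when such a gate is applied to spleen, lung or colon from reporter mice that have T cells, since labelled T cells can pass as CD3-negative and TCRβ-negative and inflate counts severalfold. Here the RAG2-deficient donors make no mature T cells, and the culture introduces none. There is consequently no source for that contamination.

Measurement. All wells from a preparation will be harvested and stained together, with identical gates across IL-7 concentrations. A known quantity of beads will be added to each complete harvest. Cells per well will equal gated events divided by bead events, multiplied by beads added. Dividing by 2,000 will give recovery relative to input.

Comparison. Replicate wells will be averaged, and concentrations will be compared within preparations, giving four independent replicates. Recovery will be interpreted as the combined result of survival and proliferation.

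We will use the standard panel unchanged and report the gated counts directly as fate-mapped ILCs.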